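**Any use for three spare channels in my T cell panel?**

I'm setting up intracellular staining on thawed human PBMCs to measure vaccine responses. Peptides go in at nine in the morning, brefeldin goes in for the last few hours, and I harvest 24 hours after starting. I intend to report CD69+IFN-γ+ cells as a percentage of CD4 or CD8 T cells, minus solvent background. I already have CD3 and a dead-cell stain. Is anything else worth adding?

**Best answer**

Spend them on TCRγδ, Vα7.2 and CD161. With that incubation you need all three.

A day is long enough for IFN-γ from your real responders to switch on NK, γδ and mucosal-associated invariant T (MAIT) cells, none of which has to recognise your peptides. Together they can account for over half of the IFN-γ+ events. They turn CD69-positive as well, and your solvent well misses them because nothing there starts the chain.

Build your gates in this order:

1. Take live, single CD3+ lymphocytes, which disposes of NK cells.
2. Drop everything TCRγδ+.
3. Drop cells that are both Vα7.2+ and CD161-high. These are the MAIT cells, which mostly land in CD8. Using either marker alone would discard conventional cells.
4. Draw CD4 and CD8 on what is left, and use those as your denominators.
5. Score responders and subtract solvent using identical gates.

If your schedule allows, harvesting at about eight hours largely avoids the trouble. The effect is known from spike peptides and its size elsewhere is uncertain, so try both durations on a few donors.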